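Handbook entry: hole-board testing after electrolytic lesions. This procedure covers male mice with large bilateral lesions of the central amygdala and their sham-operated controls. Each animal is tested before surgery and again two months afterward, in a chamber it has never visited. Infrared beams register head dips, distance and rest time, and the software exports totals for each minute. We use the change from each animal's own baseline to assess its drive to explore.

1. Record synchronized video and EEG in both groups during transfer and testing. This mostly GABAergic region's destruction may cause epilepsy, and beams cannot distinguish resting from seizures or postictal stillness.
2. Also record several home-cage days for comparison. These cannot replace test recordings, because novelty seems to provoke seizures.
3. Check inactive stretches for spikes or large discharges followed by flattening. Evidence for electrolytic lesions is indirect, so report your own incidence.
4. Calculate dip rates with and without seizures and recovery, judged by EEG, since both can suppress exploration. Remaining deficits may still reflect epilepsy.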